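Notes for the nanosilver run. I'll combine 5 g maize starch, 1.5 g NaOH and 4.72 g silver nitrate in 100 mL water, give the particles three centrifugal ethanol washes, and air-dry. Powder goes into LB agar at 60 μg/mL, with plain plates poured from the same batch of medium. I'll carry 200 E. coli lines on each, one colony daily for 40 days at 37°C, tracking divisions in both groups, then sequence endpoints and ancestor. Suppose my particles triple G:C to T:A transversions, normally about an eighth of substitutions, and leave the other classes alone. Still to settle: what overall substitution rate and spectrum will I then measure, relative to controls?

I'll start with what sequencing counts, which is mutations fixed along each line. If controls accumulate eight substitutions, one is G:C to T:A. Tripling that class gives three plus the other seven, or ten in all. With no particle effect, I'd see the same rate per division and a one-eighth share in both groups.

Could leftover alkali change the spectrum by shifting the plates' pH? I start with about 38 mmol of hydroxide and 28 mmol of silver, and reducing the silver consumes much of that base. The product contains about 3 g of silver plus retained starch, and I use only 60 mg per litre. Even if all the original hydroxide carried through, it would add under 1 mM. After reaction and three washes it will be far less, and LB's peptides will buffer it. That is too little to matter.

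Could something else read as G to T? Guanine oxidation during DNA shearing does, but it appears in scattered reads, whereas a fixed mutation appears in nearly all reads on both strands. Consensus calling separates them, and the ancestor removes pre-existing variants. Slower growth on silver could hide an increase per day, but I'm tracking divisions, so I have the right denominator.

For scale, I'll assume a repair-proficient strain at roughly 2 × 10⁻¹⁰ substitutions per site per division and about 1,100 divisions. That gives around one substitution per line, so roughly 200 in controls and 250 on silver for equal divisions, including about 25 and 75 G:C to T:A events.

I should therefore measure an overall rate about 1.25 times the control, with G:C to T:A rising from 12.5% to 30% of substitutions. Every other class keeps its absolute rate while its share falls by a fifth. The tripled class should stand out clearly, whereas the overall rise, with a rough 95% interval of 1.04 to 1.5, could narrowly miss significance.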